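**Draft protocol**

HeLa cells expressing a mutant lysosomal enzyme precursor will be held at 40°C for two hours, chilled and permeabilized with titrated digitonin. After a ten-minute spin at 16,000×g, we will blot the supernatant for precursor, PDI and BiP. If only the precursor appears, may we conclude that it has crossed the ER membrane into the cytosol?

**Comments**

This takes recovery in one fraction as proof of residence, which overcounts whatever separates poorly. Stray pigment carried along with purified photosystems is mistaken for part of them in just this way.

Here, precursor travelling to the Golgi inside vesicles could be mistaken for escaped protein. Those vesicles remain in 293T supernatants lacking PDI and BiP, and may do so in HeLa. The band would establish only an upper bound on free precursor extracted.

1. Add a 30-minute spin at 100,000×g.
2. Verify that it removes the vesicle marker ERGIC-53.
3. Incubate both supernatants with 0.3 mg/ml trypsin for an hour at 4°C, with and without Triton X-100.
4. Call precursor free only if it stays soluble and is digested without Triton.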